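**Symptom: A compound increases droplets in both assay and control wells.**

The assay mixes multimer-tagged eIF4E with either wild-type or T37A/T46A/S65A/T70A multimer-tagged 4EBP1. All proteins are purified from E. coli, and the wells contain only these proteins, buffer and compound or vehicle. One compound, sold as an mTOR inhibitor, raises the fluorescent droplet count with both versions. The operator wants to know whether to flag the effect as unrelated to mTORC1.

**Diagnosis:** Flag it as unrelated. In living cells, the four-alanine reporter can still gain puncta through mTORC1 inhibition, so a rise in both versions would not disqualify a compound. These wells contain no mTORC1, ATP or phosphatase, which rules that explanation out.

**Action:** Follow the ordinary interference checks. Image the compound alone for fluorescence or precipitate, then with each protein separately for aggregation, keeping solvent constant. No new phosphosite mutant is needed. Cellular findings vary between laboratories, so check the mutant's Torin1 response if you later move into cells.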